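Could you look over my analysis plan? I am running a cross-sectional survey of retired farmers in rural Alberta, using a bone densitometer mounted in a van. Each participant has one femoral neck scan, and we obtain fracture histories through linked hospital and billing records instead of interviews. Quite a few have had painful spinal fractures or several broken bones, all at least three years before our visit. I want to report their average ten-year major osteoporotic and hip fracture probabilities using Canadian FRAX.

Most analysts would collapse the records into "prior fracture: yes" and average the output. That understates risk after spinal or repeated fractures, because site and number still matter once bone density is known.

Keep that detail when you extract the records. Merge repeat claims for the same injury, then count clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. Run FRAX with the van's femoral neck measurement, entering yes for any qualifying fracture.

Next, correct each farmer's results before averaging. Anyone with at least two fractures gets major fracture probability × 1.3 and hip probability × 1.7, with nothing extra for spinal involvement. Anyone whose only fracture was a clinical vertebral one gets major fracture probability × 1.3, with hip unchanged. All others, including those with an isolated hip fracture, keep their scores. The factors are not established for silent vertebral fractures found on imaging.

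Publish corrected and uncorrected means together. Validation is internal only and rests largely on referred women, so be cautious about your male farmers and the imprecise hip factor.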